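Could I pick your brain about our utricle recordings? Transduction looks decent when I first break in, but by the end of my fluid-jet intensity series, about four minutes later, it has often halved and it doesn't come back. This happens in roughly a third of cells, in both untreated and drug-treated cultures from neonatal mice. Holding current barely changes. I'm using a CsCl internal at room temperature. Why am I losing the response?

Most likely the strongest steps in your series are breaking tip links or damaging the bundle. That fits a loss that doesn't recover and affects both groups. A steady holding current doesn't exclude it, because only a small fraction of the channels are open at rest, so losing half may shift the baseline by just 10 pA or so.

The quickest test is to separate time from stimulation. In some cells, give only a modest test pulse at break-in and every 30 seconds for four minutes. In others, run your usual series with that pulse between intensities. Allow about ten cells each, since only a third are affected. A sudden drop after large steps, especially with a splayed bundle, indicates damage. In that case, stop at the first saturating intensity, use brief steps of about 50 ms and cut the repeats. Move well away between cells, because the neighbors get blasted too.

Next I would check for rising series resistance, which can also leave holding current unchanged. Compare capacitive transients before and after, in your existing files if you saved them. If they have become smaller and slower, try gentle suction or larger pipettes, and exclude cells whose resistance changes by more than about 20%. A drifting or partly blocked jet is also possible. There, bundle movement shrinks along with the current, and repositioning or clearing the tip restores both.

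If the response fades even with minimal stimulation, stable access and unchanged bundle movement, suspect washout. Use fresh internal kept on ice, with 3 to 5 mM MgATP, about 0.3 mM GTP and 5 to 10 mM phosphocreatine. Perforated patch is the fallback.

For the drug comparison, measure maximal current with one just-saturating step at a fixed early time, such as one minute after break-in. Treat your existing intensity curves cautiously, since a decline during an ascending series can masquerade as saturation.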